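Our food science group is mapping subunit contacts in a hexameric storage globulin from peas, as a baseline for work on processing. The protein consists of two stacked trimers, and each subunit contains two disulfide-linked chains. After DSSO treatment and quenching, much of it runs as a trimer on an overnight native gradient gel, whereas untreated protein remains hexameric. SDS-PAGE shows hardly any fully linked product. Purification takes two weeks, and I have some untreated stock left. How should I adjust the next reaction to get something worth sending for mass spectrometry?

You may already have usable material. A DSSO-treated assembly can remain whole in buffer and still come apart on a native gel, perhaps because modification weakens a contact without tying it together. That explanation is untested, and the effect's frequency is unknown, so check your globulin directly. The first three steps matter most.

1. Choose a size-exclusion column that resolves the hexamer from species of half and double its mass. Equilibrate it in a physiological buffer in which the protein is soluble.
2. Inject untreated and quenched samples at similar concentrations. Take the untreated peak as the hexamer position, because shape makes calibration standards unreliable. If even this control dissociates, switch to another solution measurement, such as analytical ultracentrifugation, at the working concentration.
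3. If the treated protein elutes with the control, collect that peak for digestion. It may give trimers on a fresh native gel, which does not disqualify it. If earlier or later peaks appear, pool only well-separated hexamer fractions. Repeat the preparation only if these hold too little protein.
4. Run reducing and nonreducing SDS gels of both samples to tell DSSO links from the natural disulfides. Accept leftover unlinked chains and a faint top band. The trimers may meet through surfaces with few suitable lysines, which more reagent cannot remedy.
5. Digest the single-chain and linked bands from the reducing gel separately. Links in single chains are internal. Call a link interchain only when extracted ion intensities confirm its absence from those bands, since searches often miss peptides. In your protein, two linked chains may still belong to one subunit.
6. Map the links onto an available structure. Most alpha-carbon distances should be within about 26 Å, and longer ones suggest flexibility, model error or other conformations.

When you report the map, remember that unlinked surfaces may still touch, and that matching elution supports a hexamer without proving its conformation unchanged.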